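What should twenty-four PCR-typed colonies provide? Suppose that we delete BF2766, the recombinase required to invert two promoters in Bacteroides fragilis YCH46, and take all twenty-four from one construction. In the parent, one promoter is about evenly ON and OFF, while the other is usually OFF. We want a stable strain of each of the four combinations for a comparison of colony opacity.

Without BF2766, descendants inherit fixed orientations. For a combination with frequency p, n independent freezing events give a recovery probability of 1 − (1 − p)^n. If all twenty-four colonies share one frozen founder, n equals one. That explanation is unproven, but YCH46 deletions can indeed return just one combination.

Therefore, type several independently constructed lineages first. For missing combinations, restore BF2766 on a replicating, nonintegrating plasmid to restart flipping, then passage several cultures without antibiotic. This yields all four in YCH46. Type about 30 antibiotic-sensitive clones, and keep stable, plasmid-free representatives.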